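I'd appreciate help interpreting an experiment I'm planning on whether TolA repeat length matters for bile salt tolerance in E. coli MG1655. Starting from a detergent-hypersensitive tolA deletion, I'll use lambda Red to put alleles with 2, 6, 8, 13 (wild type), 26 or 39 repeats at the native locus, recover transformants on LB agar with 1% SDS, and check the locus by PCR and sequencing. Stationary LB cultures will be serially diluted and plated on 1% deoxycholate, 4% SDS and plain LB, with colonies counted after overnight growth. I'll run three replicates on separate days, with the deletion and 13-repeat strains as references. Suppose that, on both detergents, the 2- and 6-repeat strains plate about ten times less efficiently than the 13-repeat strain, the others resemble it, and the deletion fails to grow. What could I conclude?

You could conclude that repeat length matters for bile salt tolerance in MG1655 under these conditions. Two or six repeats give only partial protection, eight are enough for wild-type plating, and going beyond 13 brings no detectable benefit or cost. The matching SDS result points to a general weakening of the envelope barrier.

The alleles share a locus and background, the plain LB counts correct for differences in viable cell numbers, and a tenfold drop reproduced on three days is well beyond ordinary plating error. Because the short alleles support growth where the deletion fails, they clearly retain some function.

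Recovering the strains on SDS might seem to invite suppressor mutations, but that would require the new alleles to grow so poorly that rare suppressed cells outnumbered ordinary recombinants. Strains that plate only tenfold below wild type on 4% SDS should be readily recovered on 1%, whereas a recombinant that also carries a suppressor would be orders of magnitude rarer. Suppression would also tend to shrink the defect you see, and sequencing confirms that the repeat number is the one you intended.

Report each strain's detergent count divided by its LB count, and compare the log ratios with the 13-repeat strain from the same day. The step in tolerance lies between six and eight repeats, which fits the idea that TolA needs a minimum length to work fully across the periplasm.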